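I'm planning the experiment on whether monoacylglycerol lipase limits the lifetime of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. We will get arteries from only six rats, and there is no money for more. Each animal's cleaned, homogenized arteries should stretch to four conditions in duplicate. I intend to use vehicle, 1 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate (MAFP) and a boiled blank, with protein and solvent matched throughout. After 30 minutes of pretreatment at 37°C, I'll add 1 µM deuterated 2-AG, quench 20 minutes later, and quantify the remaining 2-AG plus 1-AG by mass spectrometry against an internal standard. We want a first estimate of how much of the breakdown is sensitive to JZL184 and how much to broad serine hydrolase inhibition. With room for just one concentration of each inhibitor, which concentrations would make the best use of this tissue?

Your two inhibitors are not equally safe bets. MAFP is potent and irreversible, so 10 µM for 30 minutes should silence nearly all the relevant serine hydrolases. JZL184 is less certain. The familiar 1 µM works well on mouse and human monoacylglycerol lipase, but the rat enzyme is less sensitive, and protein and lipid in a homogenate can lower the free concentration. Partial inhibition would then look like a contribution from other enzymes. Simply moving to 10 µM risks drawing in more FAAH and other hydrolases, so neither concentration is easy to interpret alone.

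Does that ambiguity matter for your question? It would if you meant to assign an exact share to monoacylglycerol lipase itself, which would call for a concentration series. But you want a first estimate of the breakdown that is sensitive to JZL184, and one ordinary concentration supplies that. The inhibitor also binds covalently and has 30 minutes to act before substrate arrives, so I expect 1 µM to remove most of the lipase activity even in rat tissue.

Nor is there a reason to go lower. Effects on vascular tone could limit the dose in an intact artery, but you are measuring substrate loss in a homogenate, where thorough inhibition is what you need. Summing 2-AG and 1-AG handles acyl migration, the deuterium label excludes endogenous lipid, and the boiled blank accounts for nonenzymatic loss.

I would keep 1 µM JZL184 and 10 µM MAFP, with all four conditions in duplicate. For each rat, express the substrate preserved by each inhibitor as a fraction of the difference between boiled blank and vehicle.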